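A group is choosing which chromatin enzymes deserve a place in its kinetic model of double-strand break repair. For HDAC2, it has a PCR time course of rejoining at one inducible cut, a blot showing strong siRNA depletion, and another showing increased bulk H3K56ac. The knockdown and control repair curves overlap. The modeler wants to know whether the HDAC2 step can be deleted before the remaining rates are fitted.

Start from what produces each signal. A blot reports the total pool, T. Bulk acetylation reflects how well that pool serves the entire genome. Any direct contribution to rejoining depends on the enzyme bound at one site.

In a simple binding illustration, occupancy is T/(K + T), where K is the pool giving half occupancy. If T greatly exceeds K, most of the protein can disappear while occupancy barely changes. A smaller pool can also fill the site more slowly, so an early sample can miss it. Overlapping repair curves therefore fit both an unnecessary enzyme and an adequately supplied one.

Because K is unknown, measure occupancy. Perform chromatin immunoprecipitation beside the cut before induction, at its end, and throughout repair, confirming comparable cutting. Using percent input, calculate at each time:

Residual occupancy = (knockdown − its IgG)/(control − its IgG).

Use only times when the control clearly exceeds background. Since binding does not establish activity, also follow local H3K56ac divided by H3.

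Delete the step only if occupancy stays near background and acetylation stays elevated. Otherwise, mark it unresolved and repeat with a knockout or degron.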